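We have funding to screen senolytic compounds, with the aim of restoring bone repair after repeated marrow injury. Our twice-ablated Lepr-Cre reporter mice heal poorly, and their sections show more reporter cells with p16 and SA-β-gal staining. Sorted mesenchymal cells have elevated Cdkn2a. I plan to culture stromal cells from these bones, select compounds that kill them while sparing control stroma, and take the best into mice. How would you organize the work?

First confirm that the cells you will screen are the ones that stained. Repeated injury sends Lepr-lineage stroma toward fat, and the resulting reporter-positive adipocytes can hold most of both markers. Dissociation loses most of them, so your cultures could omit the target, and your qPCR cannot locate it.

1. Restain existing sections for each marker with perilipin and LepR, resolving nuclear ownership in z-stacks.
2. Score reporter-positive adipocytes, perilipin-negative LepR-positive stroma, and other cells separately. For each mouse, obtain cells per area (N), positives per area (P), rate (P/N), and share (P/ΣP). Compare with controls of the same sex.
3. If the stromal rate rises, a stromal screen has a candidate target, though possibly a small one. If it stays flat and adipocytes hold the signal, postpone that screen.
4. Test colony formation and osteogenesis either way. Stroma can regenerate poorly while largely lacking these markers.

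Do not switch automatically to killing adipocytes. The pattern comes from a single injury model, and staining establishes neither functional senescence nor responsibility for poor healing.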